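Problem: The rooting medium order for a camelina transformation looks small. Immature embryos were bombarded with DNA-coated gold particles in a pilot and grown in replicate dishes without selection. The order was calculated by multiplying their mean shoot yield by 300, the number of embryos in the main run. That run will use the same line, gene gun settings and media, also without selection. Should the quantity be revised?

Check whether the main run adds a treatment that the pilot lacked. Underordering is a concern when a bacteria-free pilot is used to plan for camelina embryos that will be pricked and then inoculated with Agrobacterium. Limited evidence suggests that this pairing can more than double shoot formation over pricking alone, so such work needs a pilot with both steps.

Here the DNA is delivered by gene gun in both runs. There is no inoculation or co-cultivation to interact with the wounds, and any benefit or damage from bombardment is already reflected in the pilot counts.

Keep the calculation. Confirm that each dish's shoot total was divided by all its starting embryos, including those that died. Average across dishes, multiply by 300, and divide by the number of shoots each rooting vessel holds. Multiply by the volume per vessel and add your normal margin for variation and contamination. Place the order on that basis, and count the elongating shoots before pouring the medium.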